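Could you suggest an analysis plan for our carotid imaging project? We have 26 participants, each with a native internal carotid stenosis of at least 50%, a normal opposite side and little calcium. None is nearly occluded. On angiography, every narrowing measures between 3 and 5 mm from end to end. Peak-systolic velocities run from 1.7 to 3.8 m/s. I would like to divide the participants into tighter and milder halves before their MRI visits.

You can divide them by velocity. That approach becomes misleading when a sample includes lesions of about 7 mm or longer, because extra length then tends to bring a faster jet through the same opening. Yours are all 3 to 5 mm long. They barely differ, and they lie in the range where no length effect is apparent, so no adjustment is called for.

1. Confirm that each scan used consistent angle correction, at 60 degrees or less, and sampled the fastest part of the jet.
2. Order participants by their highest peak-systolic velocity.
3. Look at the end-diastolic values too, and review any tracing where the two tell very different stories.
4. Assign the fastest 13 to the tighter half, remembering that people near the dividing line could swap places on a repeat scan.

Report the length range with your methods. The 7 mm boundary is approximate and the evidence on length is mixed, so compare your grouping with densitometric areas from the angiograms if you can obtain them.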